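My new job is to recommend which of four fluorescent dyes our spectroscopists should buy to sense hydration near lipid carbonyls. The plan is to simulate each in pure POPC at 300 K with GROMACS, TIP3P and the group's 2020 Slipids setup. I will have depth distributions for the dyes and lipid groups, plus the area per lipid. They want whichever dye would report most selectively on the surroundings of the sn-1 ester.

The purchase depends on a ranking, and the ranking depends on where the model puts the esters. In this bilayer, 2020 Slipids has them overlapping in depth, whereas the original has sn-1 deeper. The update gains accuracy in headgroup and glycerol order but loses it along sn-1. I would see none of this in the area, which does not change.

So I will use the original POPC, with its better sn-1 order and thickness. I need both cutoffs at 1.4 nm, Verlet lists, particle-mesh Ewald and dispersion corrections. I could economise with 1.2 nm, but 1.0 nm would inflate the area. Then I will rank the dyes by their depth and contacts relative to each ester.

I cannot assume that the ranking would differ under the update, since effects on solutes aren't established. Rerunning the two leading dyes with it is sensible insurance before we spend money.

What if the group wants its usual setup? Then I first need two dye-free bilayers, one per version, run identically for about 200 ns. I would compare each hydrogen's order parameter with 300 K NMR data. Trouble means an average absolute sn-1 error around 0.03 rather than 0.01, hydrogens on sn-1 C2 or C3 differing by over 0.02, or coinciding ester depths, although expecting a deeper sn-1 ester is a structural argument and not a direct measurement. A passing update can stay. If only the original passes, it wins, and two failures send me back to topology, settings, sampling and analysis.

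That would not tell me why it happens. Perhaps refitting glycerol altered the chain's exit from the backbone, but that idea is untested. A bad torsion near the ester, in the release or only the topology used, is also possible. Neither answer changes my choice, because the original escapes the defect both ways.

My memo will acknowledge the original's weaker headgroup and glycerol order, its incorrect g1 splitting, and the sn-2 C2 and C3 splitting that both versions miss. I will base the purchase on the original POPC runs.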